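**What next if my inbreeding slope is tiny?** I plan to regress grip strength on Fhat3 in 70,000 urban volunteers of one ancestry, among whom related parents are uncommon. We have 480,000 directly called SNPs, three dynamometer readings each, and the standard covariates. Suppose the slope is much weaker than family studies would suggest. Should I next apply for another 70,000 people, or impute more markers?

**Best answer:** First ask how much of the variation along your x-axis has anything to do with the cause. When people are ranked high or low partly by accident, their outcomes differ less than their scores imply, and regression reports a diluted effect. More people only make the diluted figure more precise.

Fhat3, also called F_UNI, picks up accidental homozygosity at common SNPs, which can dominate in an outbred sample. The harmful recessives are probably mostly rare, so you could double your cohort and still wrongly dismiss the family studies.

Try F_ROH on the data you have. Long runs of homozygosity descend from one ancestral copy, so the rare alleles inside them are homozygous too. Keep your called autosomal genotypes, unimputed and unpruned. Remove SNPs with minor allele frequency under 5%, and SNPs or people missing over 3%. In PLINK, run:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

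Divide total kilobases by 3,000,000 and refit with age, sex and at least ten principal components. The interval may still be wide.

Not every group finds this advantage, so test it. If Fhat3 has twice the variance of F_ROH, its slope should be about half as steep, and F_ROH should take most of the effect when you fit both together.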